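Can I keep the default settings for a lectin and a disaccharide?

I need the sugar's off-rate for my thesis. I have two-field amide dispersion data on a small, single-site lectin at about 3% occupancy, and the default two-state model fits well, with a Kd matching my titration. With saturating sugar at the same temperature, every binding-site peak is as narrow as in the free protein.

Yes, keep them. The default assumption of equal R2 fails when exchange among bound conformations broadens the bound state, which drives the fitted population down and Kd up. That would leave binding-site peaks weak at saturation. Yours are narrow, and your two Kd estimates agree, so there is no reason to fix the population or add bound R2 parameters.

Fit both fields together with shared kex and pB, keeping R2 equal between states. Then report koff = (1 − pB)kex, about 0.97kex here, with its uncertainty.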